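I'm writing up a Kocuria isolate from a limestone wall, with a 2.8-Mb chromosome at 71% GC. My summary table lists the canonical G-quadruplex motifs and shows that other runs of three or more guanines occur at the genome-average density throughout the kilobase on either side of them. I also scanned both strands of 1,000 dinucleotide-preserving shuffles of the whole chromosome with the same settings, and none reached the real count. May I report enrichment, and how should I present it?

Yes, your comparison supports it. Whole-chromosome shuffling misleads when motifs sit inside broad G-rich patches, as often happens in low-GC genomes, because it smooths the patches and understates the chance count. That calls for shuffling within 1-kb windows. Your flanks have ordinary guanine-run density, however, so there are no such patches around the motifs to lose.

Go ahead with the shuffles you have. Give the observed count, the null mean, log2((observed + 0.5)/(null mean + 0.5)), and p = 1/1,001. Describe it as an excess of predicted motifs, without implying selection or folding.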